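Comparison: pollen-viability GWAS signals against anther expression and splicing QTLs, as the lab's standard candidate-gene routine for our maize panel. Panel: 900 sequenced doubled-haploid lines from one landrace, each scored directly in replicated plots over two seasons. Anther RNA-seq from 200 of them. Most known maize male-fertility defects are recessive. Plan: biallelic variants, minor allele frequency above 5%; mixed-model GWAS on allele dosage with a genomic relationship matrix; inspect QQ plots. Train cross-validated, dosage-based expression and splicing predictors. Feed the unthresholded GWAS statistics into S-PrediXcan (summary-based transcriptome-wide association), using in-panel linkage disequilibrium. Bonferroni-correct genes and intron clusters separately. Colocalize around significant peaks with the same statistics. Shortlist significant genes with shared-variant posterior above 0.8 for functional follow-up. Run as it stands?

The first thing to weigh is the use of additive dosage models when most known fertility defects are recessive. In a heterozygous population that could cost considerable power. Your doubled haploids, however, carry essentially only dosages zero and two, so additive and recessive coding describe the same contrast between homozygotes. The same holds for the expression and splicing predictors. Because you score the lines directly, there is no tester allele to mask an effect.

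The frequency filter will exclude rare defects, and severe sterility alleles may have been lost when the lines were produced. That limits what you can discover without invalidating what you find. At 5%, you have about 45 minor-allele homozygotes in the GWAS and ten in the RNA subset, so a lower threshold would add poorly supported QTL estimates.

Relatedness could inflate associations, but the relationship matrix addresses it and the QQ plots will expose gross miscalibration. S-PrediXcan needs statistics for the predictor variants regardless of significance, along with matching linkage disequilibrium, and you supply both. The RNA lines also belong to the GWAS panel, which could let shared noise favour a weak predictor. However, the predictors are cross-validated and trained without the viability scores, 700 lines contribute no training data, and shortlisting also requires colocalization at a significant peak.

Long haplotypes within a landrace may leave neighbouring genes indistinguishable, and multiple causal variants can complicate colocalization. A posterior above 0.8 therefore won't prove that a gene mediates the effect, but you are using it to select candidates for functional work, which tests exactly that. Likewise, correcting genes and intron clusters separately at 5% each bounds the nominal combined error rate at about 10% before colocalization, which is reasonable for a shortlist.

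The routine suits both this panel and the goal of nominating candidates with common regulatory variation. Run it as it stands.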